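Staining intact bacteria with antibody is meant to show whether a protein has reached their surface. Yet one amino acid change can abolish the stain while the protein is still exported and working, probably because a new fold tucks its recognition sites away.

Chemists have similar trouble attaching proteins to polymer-coated nanoparticles. If the attachment points reach no farther than the dense coating, most particles can stay empty, probably because neighbouring chains cover those points. Both methods miss whatever they cannot touch.

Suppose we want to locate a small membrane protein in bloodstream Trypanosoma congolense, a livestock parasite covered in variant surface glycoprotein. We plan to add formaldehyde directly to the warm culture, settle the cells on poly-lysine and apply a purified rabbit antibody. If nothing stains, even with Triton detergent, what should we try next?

A short target among crowded neighbours is easily screened from its probe. The glycoprotein resembles the nanoparticle coating, so an abundant protein could seem as absent as the bacterial one. Chemists can shorten their coating, whereas we can change how ours is fixed.

In the related T. brucei, fixation at 37°C can abolish staining beneath the coat, probably by cross-linking it into a barrier. Triton doesn't help, but cold fixation does. To test that suspicion here, dilute the cells in five volumes of ice-cold buffer containing 10 mM glucose, wash at 4°C, and fix in 3% paraformaldehyde at 0°C for 10 minutes. Image them beside warm-fixed cells at identical settings.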